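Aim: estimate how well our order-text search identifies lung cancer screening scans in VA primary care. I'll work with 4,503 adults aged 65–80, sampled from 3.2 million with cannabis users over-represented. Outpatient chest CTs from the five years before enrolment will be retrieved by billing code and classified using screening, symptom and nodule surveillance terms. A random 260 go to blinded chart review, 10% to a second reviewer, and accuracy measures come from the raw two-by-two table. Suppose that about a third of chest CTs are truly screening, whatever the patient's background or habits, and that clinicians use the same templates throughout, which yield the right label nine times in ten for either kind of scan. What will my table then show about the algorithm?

It helps to follow one patient's scan into your table. The patient attends, a clinician orders a CT for a particular reason, and the template records that reason in text. The text then sits unchanged until your search reads it. The patient may later develop symptoms or change habits, but the scan's original indication stays fixed, so a wait of up to five years does no harm when reviewers judge the indication at the time of ordering.

A cannabis user is more likely to enter your sample, which could make an unweighted table unrepresentative. For that to happen, though, users' scans would need either a different share of true screening, shifting the predictive values, or different wording, shifting sensitivity and specificity. Under your suppositions neither differs. Users might contribute more scans, but each behaves like anyone else's, so weighting would leave the expected results unchanged.

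The scan then has to be picked for review. If that depended on its label, the raw table could distort sensitivity and specificity. Your 260 are drawn at random, so true and false labels arrive in their natural proportions.

You should therefore expect about 87 true screening scans, of which 78 are labelled correctly and 9 are missed, and about 173 other scans, of which 156 are labelled correctly and 17 are wrongly called screening. That gives sensitivity, specificity and overall accuracy of about 90%, a positive predictive value of about 82% and a negative predictive value of about 95%. Rough 95% margins are 6 to 7 percentage points for sensitivity, 4 to 5 for specificity and 8 for positive predictive value. The lower positive predictive value simply reflects non-screening scans outnumbering screening scans two to one. Your raw table will give a fair estimate of the algorithm's performance in the wider population you sampled.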